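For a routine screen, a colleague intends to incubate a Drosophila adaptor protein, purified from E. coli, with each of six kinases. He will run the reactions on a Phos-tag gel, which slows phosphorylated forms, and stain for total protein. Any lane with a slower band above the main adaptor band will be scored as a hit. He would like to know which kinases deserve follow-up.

The screen needs a seventh reaction, containing the same adaptor preparation and ATP but no kinase. The gel retards phosphorylated protein regardless of where the phosphate was acquired, so one pre-existing form could make all six kinases look active. Proteins with no kinase domain can pick up serine, threonine and tyrosine phosphate in E. coli. Only AtUBP1b stands behind that statement here, so the adaptor may or may not be affected.

He should find out by treating 10 nmol with 2000 units of lambda phosphatase in 50 µL of buffer containing 2 mM MnCl2 for 1 hour at 30 °C. Treated and untreated protein should run side by side, with a known phosphoprotein as an enzyme check. A slow band that collapses was phosphorylated. One that stays calls for mass spectrometry, since lambda leaves some AtUBP1b antibody signal behind, at least to the eye.

The plan can go ahead with the seventh lane on every gel, scoring only bands that are new or stronger than in that lane.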